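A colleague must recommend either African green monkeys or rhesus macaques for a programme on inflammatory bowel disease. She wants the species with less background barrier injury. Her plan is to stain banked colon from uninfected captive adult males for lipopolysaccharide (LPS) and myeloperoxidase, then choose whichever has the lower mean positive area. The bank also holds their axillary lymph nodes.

A quick ranking could reject green monkeys for injury they do not have. In at least one captive group of adult males, both stains are as strong without infection as in some rhesus with chronic SIV, yet the epithelium has few breaks and the peripheral nodes barely stain. Uninfected rhesus are reported to stain less, so they could win this comparison without having a sounder lining.

She should use the two stains to define each species' starting level, averaging lamina propria positive area across 9–12 random fields per animal at 200×. Later disease can then be measured as a departure from that level.

Background injury needs other evidence. She should trace the percentage of epithelial length without claudin-3 in 3–4 stitched 100× composites per animal, and stain colon and node for LPS-core and E. coli to look for spread. Her recommendation should describe these as findings on structure and spread, since neither measures permeability.

Both species should stay on the shortlist until the breaks and nodes have been scored.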